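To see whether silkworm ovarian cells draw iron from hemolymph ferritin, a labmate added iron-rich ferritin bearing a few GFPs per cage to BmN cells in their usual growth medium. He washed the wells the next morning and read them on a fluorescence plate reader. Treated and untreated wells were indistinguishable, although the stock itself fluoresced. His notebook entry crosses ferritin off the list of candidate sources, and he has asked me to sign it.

I would keep ferritin on the list. Dividing a few tags by several thousand iron atoms gives around one label per thousand atoms, so the cells could be well supplied and still read as blank. It is also possible that the tag prevents entry.

He should look for recovery from iron deficiency. That requires gently chelating the cultures, washing them, and confirming with fluorescent dextran that endocytosis still works. He then needs a response that falls with depletion and returns with iron. Aconitase activity is a reasonable candidate, but he must verify it in this line.

In low-iron medium lacking transferrin, he should compare untagged loaded ferritin with iron-free ferritin, heat-denatured loaded ferritin, an equal dose of free iron, and buffer. A protein-free filtrate of the preparation will test for loose iron. One to two days is a sensible starting exposure.

If intact loaded cages restore activity best and the filtrate does little, ferritin is a plausible source. This would be indirect support, leaving open both the entry route and what a healthy ovary does.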